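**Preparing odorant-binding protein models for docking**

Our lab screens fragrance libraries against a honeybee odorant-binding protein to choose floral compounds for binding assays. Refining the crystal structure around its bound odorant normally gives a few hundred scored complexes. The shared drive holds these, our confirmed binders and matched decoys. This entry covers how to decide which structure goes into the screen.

1. Shortlist about 25 complexes by docking and protein-quality scores alone, because resemblance to the crystal pose cannot reliably predict screening success.
2. Cluster their residue-by-residue interaction fingerprints to expose distinct binding arrangements.
3. Keep each cluster's highest scorer, including loners. A backward odorant can leave an excellent cavity for other molecules.
4. Compare how early each ranks binders above decoys. Include the crystal, since it can beat correct-looking refinements.
5. Recheck the winner with unused binders, because this practice rests on limited experience with other proteins.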